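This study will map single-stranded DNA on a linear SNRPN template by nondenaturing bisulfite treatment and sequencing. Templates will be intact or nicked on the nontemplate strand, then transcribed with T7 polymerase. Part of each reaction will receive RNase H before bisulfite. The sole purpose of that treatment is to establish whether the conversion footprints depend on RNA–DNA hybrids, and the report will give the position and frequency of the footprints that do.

The central step is to compare footprint frequency in matched aliquots with and without RNase H. Each transcription reaction will be split, and the mock aliquot will receive the same buffer, temperature and incubation time. Both will then undergo bisulfite treatment together, alongside untranscribed nicked and intact DNA to establish background conversion.

A nontemplate nick calls for caution when RNase H is assumed to return the DNA to a duplex. On this template, forks and blobs remain visible by atomic force microscopy after the RNA is gone, and adding RNase H together with S1 exposes the template strand to cleavage. Our question, however, is only whether bisulfite footprints require hybrids. RNase H removes nearly all such footprints even on nicked DNA, so the standard control answers it, and no S1 series or imaging is needed.

Reads will be aligned with allowance for C-to-T conversion and assigned to their strand of origin. Library preparation must recover the nicked strand, since a PCR spanning the break cannot copy it end to end. We will therefore compare substrates over the same interval downstream of the nick.

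A footprint will be defined as a run of converted cytosines, with the threshold fixed against the untranscribed controls and applied unchanged to every sample. For each condition, footprint frequency will equal the number of nontemplate-strand molecules carrying a footprint divided by all nontemplate-strand molecules passing quality filters. We will report that fraction for each independent reaction, together with footprint positions within the interval. If many footprints remain after treatment, we will check enzyme activity and repeat the digestion.

Footprints that appear with transcription and fall to near background after RNase H will be reported as hybrid-dependent on nicked and intact templates alike.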